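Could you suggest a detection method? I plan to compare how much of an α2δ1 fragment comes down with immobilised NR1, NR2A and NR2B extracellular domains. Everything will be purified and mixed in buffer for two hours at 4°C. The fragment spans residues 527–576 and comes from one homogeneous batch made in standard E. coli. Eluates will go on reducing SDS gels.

Comparing partners through one epitope can mislead when each selects a differently modified form of the prey, since an antibody may overlook some forms. With brain α2δ1, an internal antibody can make shared binding appear NR2A-specific, possibly because of sugars, which is why tissue work needs α2 N-terminal and δ1 probes.

Your bacterial fragment, though, is a single unglycosylated species. Every bait is offered the same molecule, and SDS will separate it from its partner before probing.

A Western blot with one antibody to residues 527–576 will do, using a Tris-tricine gel and 0.2 µm PVDF to retain so small a fragment. Include input and beads-only lanes, keep exposures unsaturated, and compare the bands relative to recovered bait.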